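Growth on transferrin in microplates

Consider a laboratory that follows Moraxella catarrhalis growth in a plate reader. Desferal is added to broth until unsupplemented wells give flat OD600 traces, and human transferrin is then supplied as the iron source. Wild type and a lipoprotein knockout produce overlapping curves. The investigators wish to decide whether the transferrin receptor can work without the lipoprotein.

The deciding control is a strain lacking TbpA, grown with transferrin. Unsupplemented wells cannot replace it, because adding the protein probably also adds a trickle of free iron that other transporters can collect. If the receptor mutant grows, the overlapping curves leave the question unanswered.

Prepare a Desferal series extending well above the dose that flattens the background. At each dose, inoculate wild type, receptor mutant and candidate at equal density into wells containing human transferrin, non-host transferrin or buffer. Hold the protein dose constant and use five or six replicates. Interpret only doses at which human transferrin supports vigorous wild-type growth while the receptor mutant stays at its buffer baseline.

Examine the candidate at both extremes of this interval. Normal growth at both indicates that the lipoprotein is dispensable. Failure throughout is consistent with a requirement, whereas failure only under the strongest chelation suggests a supporting role. Confirm defects by complementation.

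The working concentrations known for agar come from one strain and medium. Broth limits must be established afresh with these controls.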